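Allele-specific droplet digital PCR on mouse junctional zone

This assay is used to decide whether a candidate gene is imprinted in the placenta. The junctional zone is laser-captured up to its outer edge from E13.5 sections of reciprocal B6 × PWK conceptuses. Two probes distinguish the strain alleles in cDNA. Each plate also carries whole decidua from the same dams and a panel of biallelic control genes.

The outer cut runs where trophoblast meets specialized maternal cells, so it captures some of them. Whole decidua dilutes those cells and understates their contribution, however precisely the droplets are counted.

1. Subtract the B6 share with a B6 father from the share with a B6 mother. This cancels strain effects but retains maternal carryover.
2. Subtract c × r, where r is decidual over captured expression and c is the controls' slope of bias against r. This removes only the contribution of average decidua, so balanced controls cannot validate a candidate.
3. Hybridize a neighboring section for every maternally biased transcript, including those scarce in decidua and blood. This is the essential check, because border cells supplying 70% of a biallelic gene's RNA make it read 85% maternal.
4. If maternal border cells stain, treat the ratio as uninterpretable. Additional trophoblast staining cannot reveal which allele trophoblast uses.
5. Repeat the assay on cultured trophoblast, which removes the mother's contribution. Until then, record the gene as maternally biased in tissue, with imprinting undetermined.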